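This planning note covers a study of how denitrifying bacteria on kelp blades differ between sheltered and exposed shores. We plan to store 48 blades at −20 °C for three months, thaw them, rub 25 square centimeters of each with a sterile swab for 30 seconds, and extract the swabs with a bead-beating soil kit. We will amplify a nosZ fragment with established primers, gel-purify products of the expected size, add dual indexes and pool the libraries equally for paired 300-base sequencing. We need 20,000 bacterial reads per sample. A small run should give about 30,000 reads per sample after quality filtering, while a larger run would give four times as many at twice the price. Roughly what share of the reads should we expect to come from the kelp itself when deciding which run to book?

The small run is sufficient unless more than (30,000 − 20,000)/30,000, or one third, of the filtered reads are lost. The question is whether kelp could plausibly take that much.

Freezing, thawing and swabbing will probably release kelp DNA, and it could even dominate the extracts. In a 16S survey that would matter, because plastids and mitochondria carry related ribosomal genes that amplify with many bacterial primers. Here, however, the target is nosZ, the gene for nitrous oxide reductase, which kelp and its organelles are not known to carry. Read shares follow what amplifies, so even severalfold more host DNA would supply no true competing template.

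Mispriming remains possible, particularly if the primers are degenerate and denitrifiers are scarce. To consume a third of a library, though, an accidental kelp product would have to amplify well and also migrate with the intended fragment. Established primers make the first less likely, and gel purification removes products of other sizes. Indexing then acts on the purified amplicons, leaving genomic carryover almost no route into the reads.

Kelp polysaccharides and phenolics could inhibit amplification, but that would appear as weak bands rather than host reads, and deeper sequencing would not cure it. Uneven pooling could leave an occasional library short, but equal pooling and the existing margin make that a weak reason to pay double.

The expected kelp share is therefore close to zero, probably no more than a few percent. That figure is a judgment rather than a measurement, but confidence that it lies well below one third is high. Book the small run.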